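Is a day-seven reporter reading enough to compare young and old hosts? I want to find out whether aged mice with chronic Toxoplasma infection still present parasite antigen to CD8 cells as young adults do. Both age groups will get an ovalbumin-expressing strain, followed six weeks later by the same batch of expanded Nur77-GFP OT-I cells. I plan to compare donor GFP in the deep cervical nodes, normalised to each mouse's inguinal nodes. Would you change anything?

Yes, because you could find nothing at either age while both groups present antigen. There is a chronic mouse Toxoplasma model in which expanded CD8 cells in nodes look alike by GFP on day seven, antigen or no antigen. A division dye separates them well: expect about half to lose it fully with antigen and about a tenth without. Inguinal nodes show roughly as much dilution as cervical ones, so your normalisation would cancel that signal too.

Add time-matched mice infected with the parental strain at each age, since background division might differ with age. Load your congenically marked cells with 10 μM CellTrace Violet for 20 minutes at 37 °C, and give 4 to 5 million intravenously. On day seven, score the fully diluted fraction against the same node type from parental-infected mice of the same age.

A clear excess means the cells saw antigen somewhere in that host. Base your age comparison on the size of that excess, with GFP left out of the verdict.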